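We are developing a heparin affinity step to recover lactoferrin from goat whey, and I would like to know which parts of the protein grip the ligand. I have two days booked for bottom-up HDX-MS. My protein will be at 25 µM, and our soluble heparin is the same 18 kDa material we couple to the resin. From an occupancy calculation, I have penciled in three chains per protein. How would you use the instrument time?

Spend the first day finding the dose, starting with far less heparin. An occupancy calculation overlooks how long chains collect several proteins through loose charge contacts and may aggregate them. Even one chain per protein can wreck coverage and leave protection everywhere.

Beforehand, look for a size-exclusion shift in the buffer you will label in. Then make three samples: protein alone, five proteins per chain, and two per chain. Multiply micromolar protein by chain mass in kDa and divide by 1000 times the ratio to get mg/mL heparin. Your mixtures need 0.09 and 0.225 mg/mL.

Label each for 20 seconds, since partial binding may show only early. An undeuterated digest cannot expose blanket protection. Look for missing peptides, doubled envelopes and widespread uptake loss. Cut the heparin if coverage collapses or protection is global, and step it up if nothing moves. The 5:1 guideline has a narrow basis and a mixed record, so check it on lactoferrin this way.

On day two, replicate the leanest mixture that gave a localized footprint with good coverage. Protected positive patches are your best candidates, pending mutagenesis.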